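A modeller would naturally assume that enough repressor brings any promoter down to background. T7 promoters in E. coli nevertheless keep leaking, possibly because polymerase slips in after DNA replication, and more polymerase means more leak. An off state has a size, which must be measured under the intended load.

**Exercise**

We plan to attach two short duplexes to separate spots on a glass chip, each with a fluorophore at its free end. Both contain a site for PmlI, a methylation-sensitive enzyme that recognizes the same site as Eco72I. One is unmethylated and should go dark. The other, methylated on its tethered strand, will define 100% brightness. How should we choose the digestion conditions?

**Solution**

The reference spot is another unmeasured off state, in which leftover activity could grow with exposure. Its methyl group stands in for repressor, and PmlI for polymerase. Any cleavage would dim the reference and inflate readings normalized to it.

Eco72I in solution cuts roughly half of hemimethylated DNA, whichever strand is methylated, at 1.8 units per pmol over 16 hours at 37 °C. PmlI on glass may differ, so it needs its own calibration.

Spot unmethylated, top-methylated, bottom-methylated and fully methylated duplexes, and vary dose and time against a buffer-only chip. Choose conditions that clear the first and spare the last. If the hemimethylated spots fade, use the fully methylated duplex as your reference.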